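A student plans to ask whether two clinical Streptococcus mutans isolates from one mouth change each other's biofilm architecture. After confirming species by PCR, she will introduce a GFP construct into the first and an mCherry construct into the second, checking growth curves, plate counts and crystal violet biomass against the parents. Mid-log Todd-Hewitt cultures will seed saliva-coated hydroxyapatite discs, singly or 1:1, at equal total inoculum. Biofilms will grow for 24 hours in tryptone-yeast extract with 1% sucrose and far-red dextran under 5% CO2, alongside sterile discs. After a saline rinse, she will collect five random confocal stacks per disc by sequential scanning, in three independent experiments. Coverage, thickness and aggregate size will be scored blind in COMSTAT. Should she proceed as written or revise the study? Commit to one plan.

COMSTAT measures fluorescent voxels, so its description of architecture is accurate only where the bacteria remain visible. Even with every cell visible, it describes the tagged strains. When can those stand in for their parents? They can when the same constructs have been checked by imaging in the same isolates and medium. Here two clinical isolates each receive a different construct, with only growth, counts and biomass checked.

Whether that matters has to come from the limited experimental evidence on this organism rather than from principle. In sucrose-grown S. mutans, an isolate that forms a lawn with GFP can clump with an mCherry construct, while another looks alike with either. How often this happens is unknown, and the protein itself may not be responsible. A pass in one isolate therefore does not clear the other, and GFP cannot be assumed neutral. She risks mistaking a label's effect for the isolates' own behavior.

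She should revise by putting each reporter into each isolate before assigning colors. Using a shared, spectrally separate counterstain, which also reveals poorly fluorescent cells, she should image the four strains and both parents singly, at five sites in three experiments, and mix a pair that retains parental coverage, thickness and aggregate size.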